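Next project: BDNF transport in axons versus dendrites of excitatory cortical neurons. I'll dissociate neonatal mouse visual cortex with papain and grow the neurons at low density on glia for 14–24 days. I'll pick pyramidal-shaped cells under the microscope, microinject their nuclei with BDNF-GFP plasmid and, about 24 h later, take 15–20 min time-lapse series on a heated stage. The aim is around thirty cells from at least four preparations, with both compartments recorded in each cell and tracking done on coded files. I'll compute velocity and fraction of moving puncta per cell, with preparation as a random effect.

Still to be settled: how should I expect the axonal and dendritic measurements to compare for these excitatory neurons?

BDNF-GFP is packaged into dense-core vesicles that kinesins and dynein carry along microtubules. Axonal microtubules are almost all plus-end-out, which favours sustained runs, while dendritic microtubules have mixed polarity, which favours movement in both directions.

Pyramidal shape is an imperfect guide to transmitter identity in culture, so a few interneurons could slip in. However, roughly 80% of cortical neurons are excitatory before any selection, and choosing by shape should raise that share. Each cell also supplies both compartments, so a few misclassified cells among thirty are unlikely to overturn the paired difference.

I expect axons to have a larger moving fraction and faster, more persistent transport, very roughly 0.5–1.5 μm/s when warm, with an anterograde bias. Dendrites should have more stationary or jiggling puncta, shorter runs and lower net velocity. Speeds during runs may differ less than velocities that include pauses, so I'll report both.

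I'll take the long, thin, untapered process as the axon and analyse the axon-minus-dendrite difference per cell, keeping preparation as the random effect.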